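Variant filters are meant to shorten the search for the mutation that makes a cell line heat-sensitive. Keeping only amino acid substitutions in essential genes seems sensible, yet the culprit can be the complete loss of a gene needed only at high temperature.

Cutting an immunoblot around the predicted band also narrows a search. However, claudin-23 from colon cells can run at several times its predicted size, probably in detergent-resistant assemblies, and ends up on the offcut. Both shortcuts dispose of an unexpected form of the target unseen.

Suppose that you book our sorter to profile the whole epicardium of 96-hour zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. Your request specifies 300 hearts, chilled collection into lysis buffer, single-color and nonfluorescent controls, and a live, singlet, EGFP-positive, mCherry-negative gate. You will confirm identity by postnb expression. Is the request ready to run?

Your offcut is the double-positive quadrant, and it too holds real targets. With these reporters at this stage, a subset of ventricular epicardial cells is dimly mCherry-positive, although nobody knows why. Your "whole epicardium" would be short of ventricle and probably weighted toward outflow tract. Both express postnb, so your identity check would pass.

Please amend the request. Bring regional counts of double-positive cells from individual confocal sections of intact, stage-matched hearts. Once these confirm an epicardial location, we will extend the gate to dimly red singlets and compare their frequency with your counts. Afterwards, verify that sarcomeric transcripts are depleted relative to sorted mCherry-only cardiomyocytes.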